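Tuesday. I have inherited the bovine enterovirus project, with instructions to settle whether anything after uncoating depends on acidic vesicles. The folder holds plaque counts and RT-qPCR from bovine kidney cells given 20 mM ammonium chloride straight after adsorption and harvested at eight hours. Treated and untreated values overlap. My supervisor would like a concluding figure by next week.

It is tempting to say that the drug was there for every stage, so every stage was tested. But cells exposed for hours may respond differently from cells meeting it in mid-replication, when the same dose could cut titer, RNA and capsids sharply. Nobody knows how common that is, so I have to look.

I will get a synchronized one-cycle curve first. Then separate wells will receive 20 mM after adsorption, before the climb, at its midpoint, at its top and on the plateau. If the cycle takes eight hours, I want additions no more than an hour apart around the climb. Each gets a mock medium change as its control and a sample at addition, with one common harvest.

The figure will show log10(treated/control) against start time for plaques and RNA. A dip would mark a drug-sensitive window, which I would attribute to acidity only after vesicle pH measurements and a bafilomycin repeat. I can write "dispensable" only if the line stays near zero with the vesicles demonstrably neutralized.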